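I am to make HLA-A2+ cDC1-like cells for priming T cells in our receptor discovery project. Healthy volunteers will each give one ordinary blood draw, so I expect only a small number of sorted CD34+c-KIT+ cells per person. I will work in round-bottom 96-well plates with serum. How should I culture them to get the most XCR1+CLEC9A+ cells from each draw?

I'll plate straight onto irradiated human marrow mesenchymal stromal cells (MSCs) and OP9-hDLL1, mixed 3:1. These progenitors won't expand in a feeder-free week, and MSCs give roughly ten times the live yield of parental OP9, with proportionally more cDC1-like cells. Each well gets 3,000 feeders, then 1,000 progenitors a day later. My cytokines, in ng/mL, are FLT3L 100, SCF, TPO and GM-CSF 5 each, IL-7 1 and M-CSF 0.5, half-changed weekly. Since outcomes depend on the lab, I'll run OP9/OP9-hDLL1 alongside for three volunteers and keep MSCs if they clearly win at day 14.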